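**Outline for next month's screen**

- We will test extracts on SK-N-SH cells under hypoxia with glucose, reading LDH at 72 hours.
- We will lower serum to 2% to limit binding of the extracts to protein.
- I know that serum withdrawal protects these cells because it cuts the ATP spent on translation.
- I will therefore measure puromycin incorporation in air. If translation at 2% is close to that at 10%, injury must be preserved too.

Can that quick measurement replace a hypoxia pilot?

**Review**

Keep the hypoxia pilot. Removing serum can abolish most of the injury in this line, but saving ATP on translation is only the probable explanation. What is established is that protein synthesis promotes injury in serum-fed cells, and that blocking it preserves ATP and protects them. Serum withdrawal changes many other things, so a normal puromycin signal in air cannot guarantee damage in the chamber. Nor can the behaviour of 2% serum be inferred from that of 10% and none. Since labs also differ over the effect of serum removal itself, measure the injury directly.

I suggest these revisions.

1. Seed wells at the same density for 10%, 2% and no fetal calf serum. Use the glucose concentration intended for the screen.
2. Place one set in deoxygenated media under 95% N2/5% CO2, and keep a matching set normoxic.
3. Provide a cell-free blank and a lysis maximum for all six conditions, since both background LDH and growth depend on serum.
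4. Assay after 24, 48 and 72 hours. Calculate 100 × (reading − blank)/(maximum − blank), and take the hypoxic minus normoxic difference at each serum level.
5. If no medium shows a difference, check the chamber seals, the length of exposure and the growth state before going further.
6. Put 5 µg/mL cycloheximide on the screening plates as the reference protectant. In full serum, expect it to keep LDH at normoxic levels through 72 hours.
7. Save the puromycin assay for extracts that protect, where it will show whether they slow translation before you credit anything more specific. Add a 48-hour LDH reading as well, because protection of that kind can fade later.

Use 2% serum if it gives clear hypoxia-specific injury at least equal to that in 10%. If full serum gives more, run the screen in full serum.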